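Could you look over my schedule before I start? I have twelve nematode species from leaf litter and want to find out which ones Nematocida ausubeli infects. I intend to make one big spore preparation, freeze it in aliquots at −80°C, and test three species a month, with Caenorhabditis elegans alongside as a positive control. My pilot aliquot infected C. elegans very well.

Purify new spores from live cultures for each month's group, and plate them the same day without freezing. Stored spores can stop infecting a marginal host while still infecting C. elegans, so your control could pass as you miss real hosts. Have larvae ready beforehand, give every species the same dose, and repeat the permissive and spore-free controls each time. If you do use aliquots, trust their positives, but retest every negative with fresh spores before reporting it. Evidence for this loss is limited, but the precaution is cheap.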